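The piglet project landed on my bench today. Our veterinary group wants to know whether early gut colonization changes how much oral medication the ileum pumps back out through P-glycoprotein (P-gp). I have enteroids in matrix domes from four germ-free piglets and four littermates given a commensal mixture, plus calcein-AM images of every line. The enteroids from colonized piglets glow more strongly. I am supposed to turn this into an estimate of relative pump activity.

What makes them glow? Esterases have to cleave the dye first. In mice, colonization can raise carboxylesterases strongly while also raising P-gp, so more glow could accompany more pumping. I don't know whether pig enteroids behave that way. They probably also export into their own lumens, which these images include. I therefore can't even rank the groups.

I'll check esterase and P-gp expression in the cultures, and initial calcein-AM hydrolysis per unit lysate protein. Those results can flag confounding, but they aren't correction factors. Staining P-gp with an apical marker will settle orientation.

The estimate itself needs monolayers on inserts with verified barriers. I'll run rhodamine 123, which is already fluorescent, in both directions with and without tariquidar. Permeability is the linear transport rate divided by area and starting donor concentration. Basolateral-to-apical permeability over the reverse gives the efflux ratio, which inhibition should push toward one. I'll compare inhibitor-sensitive efflux using one value per piglet and check it against apical P-gp staining.

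For now, I'll report brighter enteroids, with hydrolysis and efflux unresolved.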